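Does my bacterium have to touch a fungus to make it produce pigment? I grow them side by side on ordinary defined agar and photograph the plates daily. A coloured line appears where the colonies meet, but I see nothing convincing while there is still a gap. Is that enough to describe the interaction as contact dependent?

Best answer: No, because a well-fed fungus can grow too densely to show a distant response, even on minimal medium. The extra biomass may leave each cell underdosed. Leave carbon and nitrogen sources out of the plate, and start each partner on its own small inset plug of suitable medium. The fungus should spread thinly across the gap, where you can look for colour on the side facing the bacterium before they meet. This is only established for one pairing, so check that your fungus, plated alone, grows outward and stays uncoloured.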